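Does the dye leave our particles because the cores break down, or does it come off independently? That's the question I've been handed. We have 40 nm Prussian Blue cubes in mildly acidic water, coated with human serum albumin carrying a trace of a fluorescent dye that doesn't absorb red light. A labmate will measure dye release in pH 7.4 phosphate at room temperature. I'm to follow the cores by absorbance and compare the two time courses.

The argument will rest on timing, so the beginning of my curve has to be right. Albumin-coated cubes of this size lose about a fifth of their peak height seconds after entering that buffer, and the band shifts to shorter wavelengths. A reversible acid-base equilibrium is responsible, with actual decomposition coming over hours.

Imagine that I set the aqueous stock to 100% and the dye happens to come off in an early burst. I'd see two sudden changes together and conclude that crumbling cores release the dye. My choice of reference would have manufactured the mechanism.

I'll anchor the core curve to the phosphate suspension itself, measured at 690 nm straight after mixing. Percent lost from then on is 100 × [1 − A(t)/A(0)], and the pH has to stay put. Since the dye makes ours a slightly different formulation, I won't presume the size of its step. I'll scan matched water and buffer dilutions over the first five minutes to see it. I'll list that step separately and compare only the subsequent decline with dye release.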